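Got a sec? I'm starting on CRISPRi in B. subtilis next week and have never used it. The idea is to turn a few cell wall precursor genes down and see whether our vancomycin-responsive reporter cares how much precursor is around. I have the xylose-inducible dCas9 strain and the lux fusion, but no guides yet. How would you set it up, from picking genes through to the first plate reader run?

I'd start with murAA for early precursor synthesis, uppS for the lipid carrier, and mraY and murG for lipids I and II. CRISPRi also silences downstream genes, so treat the last two as knockdowns of their shared operon. Also try accumulating precursor by knocking down a consuming enzyme, though lipid II can resist manipulation. The Bacillus Genetic Stock Center distributes an essential gene knockdown library, which could save you cloning.

Otherwise, design two or three 20-nucleotide guides per gene, next to an NGG PAM and pairing with the nontemplate strand early in the coding sequence. Add them to an integrating sgRNA vector by inverse PCR, checking that its locus and marker don't clash with dCas9 or lux. Include a nontargeting guide, and build everything without xylose.

First, run growth curves at 0 to 1% xylose in roughly threefold steps from 0.001%, and pick levels that barely slow growth. Leaky dCas9 gives some knockdown even uninduced. If that's already too much, use mismatched guides.

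For the reporter run, grow in LB with xylose for about five doublings, then dilute to OD600 0.05, keeping the xylose. Use 150 µL in white, clear-bottom plates, add twofold vancomycin steps from 0.03 to 2 µg/mL, and read luminescence and OD every five minutes for two hours, shaking at 37°C.

Include drug-free wells for every strain, since knockdown alone may induce the reporter, and put the same guides in a constitutive lux strain to catch general dimming. Compare half-maximal doses (EC50s) at subinhibitory concentrations, since target abundance should change the dose needed, while a lower plateau alone can be nonspecific. This may not hold for every sensor, so check that any shift is absent with an inducer that has a different target.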